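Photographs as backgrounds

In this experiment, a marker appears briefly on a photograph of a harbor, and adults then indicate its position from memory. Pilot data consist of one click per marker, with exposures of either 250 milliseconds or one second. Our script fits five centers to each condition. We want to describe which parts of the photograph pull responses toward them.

1. Estimate the whole density, because five fitted points can merge neighboring regions and miss others.
2. For each exposure, launch 500 chains from uniform positions. Relay every answer to someone new for roughly 20 generations, extending until stable, since single answers reveal little bias.
3. Apply Gaussian smoothing at 0.04 of image size to reveal each region's strength and elongation, especially around edges and vertices.
4. Split the chains and vary the bandwidth to discard fragile peaks.
5. Label each count with exposure and bandwidth, because brief glimpses and heavy smoothing simplify maps.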